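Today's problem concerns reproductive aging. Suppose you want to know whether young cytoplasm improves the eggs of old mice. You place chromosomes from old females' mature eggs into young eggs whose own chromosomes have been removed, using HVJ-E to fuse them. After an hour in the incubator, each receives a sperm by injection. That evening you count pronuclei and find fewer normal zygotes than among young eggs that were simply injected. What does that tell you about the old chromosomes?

If you answer that they are beyond rescue, you may be blaming age for something your timetable did. Pulling out a spindle and fusing in another can activate the egg, probably through calcium entry, and HVJ-E does not rule that out. Give that egg an hour, and it may be in anaphase before it ever meets a sperm. You could lose something like one zygote in five to the order of work alone.

So put the sperm in first, and swap the spindles straight afterward. Done promptly, this can give you nearly the fertilization of ordinary injection.

Here is how you do it. Choose a group so small that you never have to pause. Inject the intact young eggs, avoiding their spindles, and move them right away into cytochalasin B for 5–10 minutes. Use only about 2.5 micromolar, since drug that stays behind can prevent the polar body from leaving. Take out the young spindle with a pipette 15 micrometers across inside.

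Now lift out the old spindle with a 12 micrometer pipette. Bring that karyoplast into five parts 10% polyvinylpyrrolidone, three parts serum substitute, and two parts cytochalasin medium. Nudge the cytoplasm out on each side in turn and swing it off, leaving the membrane whole. Immediately give half the karyoplast 40–60 seconds in HVJ-E, tuck it under the zona, and press it against the egg for 3–5 minutes. After fusion, wash thoroughly and culture.

Count zygotes with two pronuclei and a second polar body, and divide by all the eggs you reconstructed. Include young-to-young transfers and injection-only controls. If the mitochondrial genotypes differ, measure the spindle donor's share of total copies by digital PCR.

Remember that this advice comes from one laboratory's mouse work, other laboratories have mixed results, and clinical safety is unestablished. Run both orders yourselves, side by side, with about 80 eggs apiece at equal times after hCG. Stain some for tubulin and DNA just before the late injection, and look for anaphase.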